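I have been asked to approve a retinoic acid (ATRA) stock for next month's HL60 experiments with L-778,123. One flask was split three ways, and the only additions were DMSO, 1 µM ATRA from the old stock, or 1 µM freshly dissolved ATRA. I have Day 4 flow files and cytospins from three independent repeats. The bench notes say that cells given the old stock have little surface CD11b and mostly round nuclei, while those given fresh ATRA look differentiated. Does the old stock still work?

A surface CD11b signal arises when a cell transcribes ITGAM, makes the protein and carries it to the membrane in vesicles. Lobes appear as the maturing cell remodels its nucleus. Both lie downstream of the differentiation program, so I should ask whether anything here could suppress them while that program runs.

Continuous L-778,123 can do that. It inhibits prenylation, which vesicle trafficking needs, and leaves differentiating HL60 cells with weak surface CD11b and round nuclei. With it in the medium, I would decide from granulocytic mRNAs and confirm by testing surface markers and respiratory burst after a 24-hour exposure and washout.

These flasks, however, received only ATRA or DMSO. The inhibitor belongs to next month's work, and I have no reason to suspect impaired trafficking. Ordinary staining will answer the question, so I will proceed as follows.

1. I will check that seeding density and final DMSO concentration matched across the flasks.
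2. I will gate on live single cells and compare viability, since dying cells bind antibody nonspecifically.
3. I will set the CD11b gate with the negative staining control and apply it to every sample from that run.
4. I will record the percentage of positive cells and the median fluorescence, then subtract the matching DMSO values to get the response to each stock.
5. I will score coded cytospins for round, indented and segmented nuclei.
6. I will compare the gap between the stocks with the variation among repeats.

The fresh stock is the control that matters most, because it shows whether these cells can respond and the antibody works. If the old stock consistently falls short of it, I will report reduced differentiation and replace that stock with fresh aliquots, frozen and protected from light. This decision needs neither RNA measurements nor a washout.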